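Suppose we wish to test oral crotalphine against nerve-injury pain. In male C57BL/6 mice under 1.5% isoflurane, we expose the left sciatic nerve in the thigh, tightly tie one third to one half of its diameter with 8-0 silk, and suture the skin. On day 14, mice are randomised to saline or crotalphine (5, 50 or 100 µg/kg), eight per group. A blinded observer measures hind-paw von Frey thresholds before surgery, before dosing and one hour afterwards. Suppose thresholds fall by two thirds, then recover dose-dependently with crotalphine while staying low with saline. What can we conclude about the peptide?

Let's follow the mouse. It wakes from isoflurane within minutes, and over two weeks its wound heals while the partly tied nerve sustains hypersensitivity. By day 14 the anaesthetic is long gone, and our pre-dose reading confirms that the state we want is present.

Next we pick it up, dose it and put it on the mesh. Could handling stress suppress withdrawal? Briefly, yes, but to explain our result it would have to last an hour and track dose. Saline mice go through the same handling and stay sensitive, so we can dismiss that.

During that hour the peptide meets acid and proteases. Much may be lost, but losses would weaken an effect and could not create a dose response. Might the mouse instead be too drowsy or weak to lift its paw? That would take substantial impairment, which seems unlikely at these small oral doses, although a rotarod test would check it directly.

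We can conclude that oral crotalphine dose-dependently reduces established mechanical hypersensitivity after partial sciatic ligation in male mice, one hour after dosing. That supports an antiallodynic action in this neuropathic pain model, with duration and mechanism left for further experiments.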